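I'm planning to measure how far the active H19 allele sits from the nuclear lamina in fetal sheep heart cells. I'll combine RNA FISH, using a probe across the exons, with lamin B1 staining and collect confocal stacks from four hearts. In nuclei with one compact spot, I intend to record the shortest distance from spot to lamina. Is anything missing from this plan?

You need evidence that the spot marks the gene. In fetal pig muscle, roughly three quarters of single H19 spots lie away from both loci. RNA gathering elsewhere after transcription is the likeliest explanation, ahead of off-target binding or displacement during preparation. Sheep heart could behave similarly, so run sequential RNA–DNA FISH on 50–100 nuclei. Require RNase-sensitive spots that adjoin an allele about as often as those of a transcript known to stay at its locus. If H19 passes, measure from the tagged DNA signal. Until then, report only RNA-to-lamina distances.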